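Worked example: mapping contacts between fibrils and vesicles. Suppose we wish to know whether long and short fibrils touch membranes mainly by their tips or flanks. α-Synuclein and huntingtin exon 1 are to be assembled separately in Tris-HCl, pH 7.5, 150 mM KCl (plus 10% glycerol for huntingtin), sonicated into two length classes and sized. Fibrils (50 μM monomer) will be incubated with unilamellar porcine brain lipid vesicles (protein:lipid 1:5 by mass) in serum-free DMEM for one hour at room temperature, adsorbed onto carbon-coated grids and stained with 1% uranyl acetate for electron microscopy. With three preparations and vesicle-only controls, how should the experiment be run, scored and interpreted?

Uranyl acetate dries around adsorbed objects, outlining fibrils as pale rods and vesicles as flattened discs. This distinguishes tips from flanks, although objects can also touch simply by landing together.

Would the fibrils still be the ones you sized after transfer into DMEM? The medium has a similar ionic strength and a broadly similar pH to the assembly buffer, with no denaturant or serum proteases. Mature fibrils shed subunits slowly, so an hour with vesicles at room temperature and 50 μM should preserve their structure and length classes.

Incubate all four samples with the same vesicle batch, adsorb and stain them identically, and aim for well-separated particles. Photograph randomly chosen fields and code the images. Score roughly 100 to 200 contacts per sample per preparation as tip, flank or ambiguous, defining a tip beforehand as, for example, the terminal 10 nm. Record fibril lengths and unbound fibrils too. Vesicle-only grids show how much deformation staining alone produces.

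Compare each tip fraction with chance, estimated by randomly repositioning vesicle outlines on the images. As a rough illustration, tips make up 20% of a 100 nm fibril but only 2% of a 1 μm fibril. Treat the three preparations as the replicates.

Tip contacts consistently above chance indicate a preference for ends, whereas contacts distributed along fibrils in proportion to length, and more frequent than random overlap, indicate flank binding.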